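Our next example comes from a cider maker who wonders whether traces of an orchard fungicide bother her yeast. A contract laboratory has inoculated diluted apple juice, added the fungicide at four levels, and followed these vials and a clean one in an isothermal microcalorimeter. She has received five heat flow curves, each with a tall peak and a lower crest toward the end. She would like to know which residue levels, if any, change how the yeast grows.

Compare every stage of growth with the same stage in the clean juice, using two numbers, maximal rate and apparent nutrient affinity. Everything else today serves that step. Why not just take the early doubling time? Because yeast can set off briskly and be hit only after its metabolism switches. And even the early rate can hold steady while those two numbers move against each other.

To see the stages, put power, P, on the vertical axis and total heat so far, H, on the horizontal. A late starter now lines up with the rest. Let the crests and shoulders guide your cuts. The stages follow one another, so you never sum them, and H never goes back to zero.

For each stage, write P = r0·H·(H0 − H)/(H0 − H + Hf). The maximal rate is r0, the nutrient would be spent at H0, and Hf is the half-saturation constant, larger when affinity is weaker. A heavy pitch of yeast needs its heat equivalent added to the H in front.

Find the crest at (Hm, Pm), and step s through the interval from 0.5 to 1. Compute H0 = Hm/s, then r0 = (Pm/Hm)·s/(2s − 1), then Hf = Hm·(1 − s)²/[s(2s − 1)]. The least residual error wins. Shift the crest slightly and go again.

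Then be skeptical. Is the residual standard deviation below about 1.5% of peak power? Does stage one begin with slope r0·H0/(H0 + Hf)? Does the answer hold with another range or crest height? An s close to 0.5 cannot distinguish our two numbers, and a crest before half of H0 is outside the model.

Now map each stage, with x = Hf,control/(Hf,control + Hf,dose) across and y = x·r0,dose/r0,control up. Follow the doses outward from clean juice at (0.5, 0.5). Dropping vertically shows a slower maximum, heading for the origin shows weaker affinity, and traveling horizontally shows the two compensating. Give her both coordinates for every stage.

Remember that yeast can ferment without growing, while our model needs heat to track biomass. Exclude transitions and late tails, and check against biomass measurements in parallel vials, because the support so far comes from limited bacterial work with metals.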